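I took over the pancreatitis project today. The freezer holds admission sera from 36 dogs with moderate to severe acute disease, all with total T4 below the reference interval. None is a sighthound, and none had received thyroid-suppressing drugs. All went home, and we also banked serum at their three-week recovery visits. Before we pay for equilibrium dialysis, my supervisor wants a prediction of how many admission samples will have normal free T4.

I am tempted to say about 30, since over 80% of sick dogs test normal. But that counts dogs with normal total T4, and I have none.

For my subgroup, the honest forecast runs from about two fifths to nearly all, or roughly 15 to 35 dogs if all are euthyroid. The evidence is sparse and conflicting, and nobody has isolated why. Giving a midpoint would hide that.

To narrow it, I will ask our laboratory how similarly ill euthyroid dogs with low total T4 score with its kit and reference interval. Pooled records would allow an approximation: one minus the number with low free T4 divided by the number with low total T4. That assumes few high results and no low free T4 alongside normal total T4.

Even identical sera can be classified very differently under different measurement conditions. I will pilot spare aliquots, record storage times, and keep to one laboratory and one thaw.

Low admission values will not establish hypothyroidism, so I will confirm euthyroidism from the three-week sera. Then I will report the normal proportion, counting each confirmed dog once, with an exact binomial interval.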